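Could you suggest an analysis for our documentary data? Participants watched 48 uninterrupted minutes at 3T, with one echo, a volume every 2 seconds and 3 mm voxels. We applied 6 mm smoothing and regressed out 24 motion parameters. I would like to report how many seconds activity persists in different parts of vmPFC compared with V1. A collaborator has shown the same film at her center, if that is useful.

Do ask for her data, because you will need them. Weak signal in vmPFC can masquerade as persistent activity, apparently because the noise left after smoothing is slow. Your motion regressors may leave this intact.

Fit each voxel's autocorrelation, out to around 100 seconds, with a·exp(−bt) + c. Take ln[a/(0.1 − c)]/b as its duration, flagging voxels where c is 0.1 or higher. Also obtain its temporal signal-to-noise ratio (tSNR), which is the mean before denoising over the standard deviation across time.

Now graph duration against tSNR within vmPFC. I would anticipate a strong negative relationship, but not every lab finds one, so see for yourself. Regress tSNR out of the durations at each center independently, then correlate the adjusted maps. Build your conclusions on what replicates, acknowledging that anatomical artifacts can replicate as well.

Lastly, ask whether vmPFC still exceeds V1 when you select voxels with comparable tSNR. Make that ordering your headline, since her vmPFC durations could be half or double yours.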